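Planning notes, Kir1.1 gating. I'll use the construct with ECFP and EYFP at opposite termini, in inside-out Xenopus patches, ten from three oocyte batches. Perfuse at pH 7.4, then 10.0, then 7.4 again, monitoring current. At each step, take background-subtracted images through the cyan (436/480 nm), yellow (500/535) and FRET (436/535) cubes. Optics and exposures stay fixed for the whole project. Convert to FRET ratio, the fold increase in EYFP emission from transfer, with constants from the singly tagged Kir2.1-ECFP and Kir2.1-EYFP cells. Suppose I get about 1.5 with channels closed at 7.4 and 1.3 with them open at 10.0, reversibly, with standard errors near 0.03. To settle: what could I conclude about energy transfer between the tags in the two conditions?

The obvious reading is that the tags transfer energy in both conditions, and less at pH 10.0. A ratio of 1 means no transfer, so the excess falls from 0.5 to 0.3, or roughly 40%. The difference is nearly five times its combined standard error of about 0.04, and its reversal rules out bleaching or steady drift.

Could pH produce this just by changing EYFP's brightness? Its pKa is near 7, so roughly a quarter of it is protonated and dark at 7.4, and it will brighten at 10.0. That would distort a simple yellow-to-cyan ratio. However, my ratio divides total EYFP emission by its directly excited emission, measured afresh at each pH. Newly fluorescent molecules contribute to both, so the brightening largely cancels. ECFP, with a pKa near 5, is well above its main transition at both steps. For the correction constants to mislead me, the spectra would have to change shape, whereas titration mainly changes how many molecules emit. Those constants depend on the fluorophores and my fixed optics, so the Kir2.1 fusions should supply them adequately.

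The reading holds. Apparent transfer per fluorescent EYFP is reversibly about 40% lower at pH 10.0, with channels open, than at 7.4, with them closed. That is consistent with the termini moving apart or reorienting, although the ratio does not distinguish these or give a distance within the tetramer.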